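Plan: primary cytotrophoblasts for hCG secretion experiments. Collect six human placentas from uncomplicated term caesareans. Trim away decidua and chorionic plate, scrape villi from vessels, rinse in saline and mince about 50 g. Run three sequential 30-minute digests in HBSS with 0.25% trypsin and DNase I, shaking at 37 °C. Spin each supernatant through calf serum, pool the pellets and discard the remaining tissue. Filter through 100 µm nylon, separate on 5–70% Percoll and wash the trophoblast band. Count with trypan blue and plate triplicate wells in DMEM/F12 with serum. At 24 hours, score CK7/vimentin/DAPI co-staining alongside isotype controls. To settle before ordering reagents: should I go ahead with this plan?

Before discarding the remaining tissue, it is worth asking whether the cells you want will have left it. Villous cytotrophoblasts lie just beneath the syncytium and outside the stromal core, so three trypsin digests should release a useful proportion into the supernatants you keep. Further digestion would increasingly add stromal cells. Trypsin damage is possible, but collecting in stages and spinning through serum limits exposure, while DNase stops released DNA from trapping cells in clumps.

Contamination by other cell types is also reasonably covered. Trimming removes the main sources of decidual and extravillous cells, and Percoll separates trophoblasts from red cells, much of the debris and many leukocytes. Residual fibroblasts and macrophages should appear as vimentin-positive, CK7-negative cells, so I see no reason to add immunodepletion in advance.

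Syncytial fragments deserve more thought because they express CK7 and can carry hCG. Pooling the first digest brings some along, but filtration removes large pieces, the gradient depletes lighter material, and most remaining fragments attach poorly and leave with medium changes. DAPI will help reveal multinucleated remnants. Small fragments could still contribute to early hCG readings, but they are unlikely to mimic a sustained rise over several days.

The culture conditions suit the purpose too. Term cytotrophoblasts barely proliferate, but 50 g of villi should give, as a rough estimate, tens of millions of cells or more, which is ample without expansion. In serum they normally fuse and increase hCG output over roughly two to four days, so staining at 24 hours assesses purity while most are still individually countable.

I would order the reagents and go ahead as planned. I am fairly confident that none of these risks warrants changing the isolation, although yield and absolute hCG output are likely to vary between placentas.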